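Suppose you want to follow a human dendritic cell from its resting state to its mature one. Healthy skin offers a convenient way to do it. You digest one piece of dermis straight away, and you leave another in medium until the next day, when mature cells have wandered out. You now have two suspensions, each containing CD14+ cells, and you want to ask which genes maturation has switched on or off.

Migration chooses cells as well as changing them. Set aside the autofluorescent macrophages, and dermis still holds two kinds of CD14+ cell. The CD1c+ kind is dendritic and crawls out. The CD1c− kind is macrophage-like, has little CCR7, and stays home.

Now think about comparing total CD14+ cells. Macrophage genes seem to switch off, simply because their owners never reached the medium. Dendritic genes seem to switch on, because they are no longer diluted. That false rise is about 1/(1−f), where f is the macrophages' share of RNA in the digest sample.

So you sort CD14+CD1c+ cells on both sides. Give each side its own fluorescence-minus-one control, and accept dim cells, since CD1c fades a little overnight. Never throw out CD1c+ cells as contaminants, for they are your travellers. Even then, digestion and culture leave effects of their own.

The evidence is slim, and groups have reached different answers. Test it yourself by digesting the tissue afterwards to find the macrophages, and by culturing sorted CD1c− cells to see that they stay negative.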